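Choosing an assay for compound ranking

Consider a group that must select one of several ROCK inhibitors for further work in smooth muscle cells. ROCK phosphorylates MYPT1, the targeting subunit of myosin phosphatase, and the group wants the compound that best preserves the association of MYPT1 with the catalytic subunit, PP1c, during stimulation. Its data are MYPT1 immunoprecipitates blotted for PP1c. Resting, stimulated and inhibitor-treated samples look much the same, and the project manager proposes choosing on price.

Declaring the compounds equivalent would confuse a possibly blind assay with equal performance. MYPT1 antibodies recover phosphatase whether or not ROCK is attached. The overall loss of PP1c is roughly the share of complexes bound to ROCK times the share of those disrupted. Where only one in a hundred is bound, complete protection and no protection give practically identical bands.

The ranking should therefore begin with immunoprecipitation of total ROCK. Use milligram quantities of lysate, establish that MYPT1 is recovered above an IgG control, and verify that inputs are constant. Measure ROCK, MYPT1 and PP1c in each eluate. First ask whether stimulation lowers PP1c/MYPT1 while leaving MYPT1/ROCK unchanged. Only if it does is there an effect to rank against. Then order the compounds by how reproducibly they restore the resting ratio. One that reduces both subunits together has merely reduced binding to ROCK.

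Applying this design to ROCK is an inference from Akt, and it fails if binding is too fleeting to capture. The small bound pool may also contribute little to contraction, so the chosen compound still needs a functional test.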